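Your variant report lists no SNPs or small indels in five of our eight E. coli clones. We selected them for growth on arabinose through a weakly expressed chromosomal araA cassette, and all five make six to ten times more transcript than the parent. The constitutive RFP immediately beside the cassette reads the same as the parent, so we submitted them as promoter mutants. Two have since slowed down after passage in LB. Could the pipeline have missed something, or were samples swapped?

The likeliest explanation is tandem amplification of the araA cassette, which a SNP and small indel report would miss. Extra copies would raise transcript levels, and they are readily lost by recombination without selection, which fits the two clones that slowed in LB. The unchanged RFP does not establish that araA is single copy. RFP gives no benefit on arabinose, so a duplication ending between the two genes is still selected, however close they lie. Check your construct for direct repeats, such as reused terminators or FRT scars, that bracket araA but exclude RFP. Measure araA copy number even if you find none, because duplications also form without repeats and, though rarer, can still outcompete promoter mutations when few substitutions help enough.

The next candidate is an insertion sequence or other rearrangement supplying a stronger promoter. That would also escape the report and leave RFP unchanged, but is usually stable, so it better fits the other three clones. A swap is unlikely and wouldn't explain the slowing.

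The existing reads should distinguish these:

- Plot depth across araA, RFP and their flanks against a reference containing your cassette, normalizing to nearby chromosome and allowing for any native araA. A severalfold step indicates amplification.
- Look for new junctions with breseq or inspect clipped reads in IGV, especially between araA and RFP. Outward-facing pairs suggest tandem copies, while upstream reads continuing into an IS element identify an insertion. Amplification between long repeats may leave no unique junction.
- Check how the submitted cultures were grown, because an array could have collapsed in LB before DNA extraction.

To confirm, grow the original stocks in arabinose minimal medium and run genomic qPCR for araA, RFP and a distant single-copy gene, including the parent and both slowed derivatives. I would expect extra araA copies with single-copy RFP in the fast clones, and fewer araA copies after LB. A transcript increase well above the copy increase suggests an additional change. PCR across the upstream region will give a larger or missing product if there is an insertion.

If both tests are negative, send freshly phenotyped cultures for long-read sequencing, which also covers a swap. Meanwhile, maintain the clones on arabinose and freeze stocks directly from it.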